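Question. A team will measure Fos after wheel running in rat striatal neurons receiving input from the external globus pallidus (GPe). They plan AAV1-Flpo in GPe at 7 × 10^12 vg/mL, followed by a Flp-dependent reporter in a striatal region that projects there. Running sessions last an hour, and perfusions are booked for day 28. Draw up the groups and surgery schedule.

Model answer. The groups depend on identifying cells within a loop. There, a bidirectional label can reach both input and output neurons, in proportions that pathway size cannot settle. Running and resting groups alone might therefore credit GPe's targets with Fos belonging to its suppliers.

This preparation can favor recipients despite the massive reverse projection. The preference is unexplained and inconsistent across laboratories, so the schedule must include a check. Inject runners and resting controls with Flpo on day 0 and reporter on day 7. Add a group for GPe axon labeling, and another given 5% FluoroGold in GPe by day 24. Before analyzing Fos, stain for mu-opioid receptor and compare equal areas of striosome and matrix, rat by rat. Treat the cells as putative recipients only if they depart strongly from FluoroGold's even distribution toward the boutons' matrix bias.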